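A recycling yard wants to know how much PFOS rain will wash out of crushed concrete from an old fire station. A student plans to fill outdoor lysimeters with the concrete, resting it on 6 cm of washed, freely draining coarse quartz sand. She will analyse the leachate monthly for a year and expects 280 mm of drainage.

**Will her leachate represent the concrete's release?**

Probably not. Quartz sorbs little, but air-water interfaces in drained sand retain PFOS. Each centimetre delays breakthrough by roughly 65 mm of drainage, so her bed needs about 390 mm, exceeding the year's supply.

**What should she build?**

She should use stainless mesh over a perforated plate, an untested but logical alternative, or keep any bed's delay below about 28 mm.

**How can she check, given that the estimate could be wrong severalfold?**

She should compare PFOS and conservative tracer breakthrough under realistic unsaturated flow, then finally extract any bed, including its pore water, for the mass balance.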